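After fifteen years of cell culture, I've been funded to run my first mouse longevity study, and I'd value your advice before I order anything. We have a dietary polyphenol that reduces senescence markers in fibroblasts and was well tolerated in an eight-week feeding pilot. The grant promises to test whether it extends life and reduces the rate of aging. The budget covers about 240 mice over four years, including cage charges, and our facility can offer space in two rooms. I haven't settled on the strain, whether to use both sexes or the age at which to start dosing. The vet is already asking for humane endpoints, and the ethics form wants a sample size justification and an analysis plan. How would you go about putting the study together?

I'd run control against one dose in both sexes, with 60 mice per sex per arm. Use UM-HET3 mice, so the result isn't tied to one inbred genotype, and start at six months. C57BL/6J is easier to source, and starting at 18 months suits a question about late treatment, but needs aged stock.

- Assuming a lifespan standard deviation of 20 to 25% of the mean, you have 80% power for a 10 to 13% extension within each sex, or 7 to 9% pooled. Cage effects and losses will erode that slightly.
- Randomise by cage, balancing arms and sexes across both rooms. House three or four per cage, and never regroup adult males.
- Use the pilot dose, confirming stability in feed and blood exposure. Track weight and intake, because unpalatable food can mimic a benefit through calorie restriction.
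- Agree daily checks and endpoints covering inability to eat or drink, unresponsiveness, laboured breathing, rapid 20% weight loss, and large or ulcerated tumours. Count these euthanasias as deaths and censor accidents.
- Prespecify a Cox model stratified by sex and room, allowing for cage clustering, with sex-specific effects secondary.

These numbers will estimate mortality slopes poorly, so address the rate of aging with blinded frailty and grip strength measurements every three to six months. Report Gompertz slope and baseline hazard together, with intervals, as descriptions of this cohort. The two compensate for each other, so even a highly significant slope change needs an independent cohort before you call it slower aging. Order soon, as the last mice may live beyond three and a half years.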